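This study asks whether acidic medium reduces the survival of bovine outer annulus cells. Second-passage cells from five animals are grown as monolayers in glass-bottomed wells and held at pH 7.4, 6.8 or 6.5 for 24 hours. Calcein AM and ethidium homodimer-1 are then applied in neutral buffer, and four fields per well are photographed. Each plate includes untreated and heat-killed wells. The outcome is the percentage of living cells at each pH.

Viability will be calculated from direct staining as 100 × green/(green + red).

Direct staining becomes misleading when outer annulus cells are still embedded in their dense native matrix. There, even in small fragments, Calcein AM can miss living cells while ethidium labels dead ones, making healthy tissue appear almost entirely dead. Such specimens call for collagenase pretreatment and a fresh control from each region. The cells here are monolayers in direct contact with the dye solution, so that barrier is absent and no digestion will be added.

Exposure will be set using the untreated and killed wells, then held constant. Untreated wells should be predominantly green, and killed wells should score near zero. Counts will be pooled within each well and replicate wells averaged for each animal. The pH conditions will be compared with animal as a blocking factor. Total attached cells will also be reported, because dead cells can detach. Provided the controls behave as expected, a lower green fraction in acidic wells will be interpreted as reduced survival.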